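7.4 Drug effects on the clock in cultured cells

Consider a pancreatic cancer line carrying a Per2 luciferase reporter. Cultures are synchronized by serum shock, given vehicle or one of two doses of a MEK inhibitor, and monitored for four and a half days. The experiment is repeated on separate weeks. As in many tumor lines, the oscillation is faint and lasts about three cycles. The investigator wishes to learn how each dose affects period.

The customary procedure is to select one period estimator and test its output, but in faint rhythms that selection can decide the conclusion. When successive cycles differ in outline, each landmark acquires its own bias. Replicates can share these biases, so identical data may support both significant shortening and significant lengthening.

After detrending, smoothing and checking rhythmicity, fix a common window and derive five periods from every trace. One is τ in the model A·exp(−kt)·cos(2πt/τ + φ). The others are the mean times between successive peaks, troughs, ascending mean-crossings and descending mean-crossings. A second sinusoidal fit adds little, since it assumes much the same shape.

Compare each dose with vehicle, estimator by estimator, using 10,000 label permutations within weeks and a Bonferroni adjustment. Present the five differences side by side. Concordant signs warrant a stated direction and range, whereas an effect confined to one estimator is tentative. Opposed significant effects mean that no consistent change has been established.

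Evidence for sign reversal remains sparse, and no estimator is proven superior. Longer recordings or another reporter provide a check.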